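A cultured cell glows green after receiving a mixture of four DNA constructs, only one of which encodes the glow. It is tempting to assume that the other three are active too. Often, for unknown reasons, they aren't, so the full set looks less productive than it is. Whenever a treatment is presumed complete, the cells where it fell short weaken its apparent effect.

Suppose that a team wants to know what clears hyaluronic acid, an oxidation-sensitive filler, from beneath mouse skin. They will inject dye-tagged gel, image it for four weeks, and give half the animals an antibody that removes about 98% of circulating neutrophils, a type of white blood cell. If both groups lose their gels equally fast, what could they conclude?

The blood count, like the green glow, is being asked to vouch for more than it measures. Some neutrophils still reach the gel. Here the shortfall can hide almost the whole effect, probably because a few continually arriving cells make all the oxidant needed. Neutrophils would look irrelevant.

Yet equal rates are no evidence that other cells clear the gel. The team should report the role of neutrophils as unresolved, then use matched mice whose immune cells cannot produce their burst of oxidants. In such animals, gels that normally go within a month remain largely intact for at least two. They should also remove the cells by irradiation, transplant stem cells, and sample implants during recovery. Breakdown that waits for returning neutrophils would support a key role for them, although both tests affect other immune cells too.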